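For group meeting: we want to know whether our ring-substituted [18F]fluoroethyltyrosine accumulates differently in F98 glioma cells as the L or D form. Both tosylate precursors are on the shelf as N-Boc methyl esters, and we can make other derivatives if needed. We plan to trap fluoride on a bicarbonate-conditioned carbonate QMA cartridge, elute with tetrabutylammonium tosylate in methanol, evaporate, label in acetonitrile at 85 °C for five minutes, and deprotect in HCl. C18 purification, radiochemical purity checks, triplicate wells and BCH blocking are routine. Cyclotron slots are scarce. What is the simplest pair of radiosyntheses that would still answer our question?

The shortest route is one run from each bottle on the shelf, so we should ask whether those runs would deliver two different compounds. Leftover methanol could slow the substitution, but evaporation handles that, and a modest yield is plenty for cell wells. Residual tetrabutylammonium salt or hydrolysed precursor could disturb the cells or compete for transport, but both preparations get the same C18 purification. Hot HCl has to cleave the methyl ester as well as Boc, and any surviving ester would show in our purity check. Brief acid treatment is also unlikely to scramble the stereocentre.

The elution deserves longer. Tosylate is essentially nonbasic, which makes the method look neutral, but it displaces whatever the cartridge holds. Along with a trace of fluoride, we will therefore collect some bicarbonate and carbonate. Once the methanol is gone, these become poorly solvated bases in acetonitrile at 85 °C, next to an N-Boc methyl ester with an accessible alpha proton. Five minutes may spare it, but partial or even extensive racemisation is a real risk.

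Nothing in our routine would reveal that. The enantiomers coelute on C18, both count as radiochemically pure, and BCH would block uptake of a mixture convincingly. Triplicates would just repeat the error. If both products drifted towards racemic, we could conclude that F98 cells barely distinguish L from D, having given them nearly the same tracer twice. Trying the shelf precursors first could cost us two scarce slots to find this out, whereas changing protecting groups costs only bench time.

We will make the L and D tosylates as N-trityl tert-butyl esters and label each once by the planned route. Trityl shields the alpha proton and makes it less acidic, and both groups come off in acid. We are fairly confident that this will preserve configuration, and our one precaution is to run an aliquot of each final product on chiral radio-HPLC against cold standards before interpreting any uptake.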